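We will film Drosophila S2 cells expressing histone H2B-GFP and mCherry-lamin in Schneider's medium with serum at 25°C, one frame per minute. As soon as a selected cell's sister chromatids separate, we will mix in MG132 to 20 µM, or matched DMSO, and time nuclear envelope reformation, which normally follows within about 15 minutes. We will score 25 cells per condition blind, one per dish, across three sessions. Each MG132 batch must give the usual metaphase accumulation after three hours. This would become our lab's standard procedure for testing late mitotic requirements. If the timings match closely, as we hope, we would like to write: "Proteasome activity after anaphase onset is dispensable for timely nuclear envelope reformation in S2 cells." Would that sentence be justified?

Adding the drug after chromatid separation sensibly avoids the metaphase arrest that pretreatment would cause. Matched DMSO covers solvent and mixing effects, one cell per dish ensures that no cell is exposed early, and blind scoring across three sessions limits bias. One-minute frames with 25 cells per condition should resolve a delay of a few minutes unless timings vary widely, which the confidence interval would reveal.

The harder issue is whether the proteasome is actually inhibited during the interval being timed. MG132 must mix, enter cells in serum-containing medium and inhibit enough proteasomes to stop substrate turnover, all within a process lasting about 15 minutes. Any relevant degradation, such as clearance of the remaining mitotic cyclins, could be finished in the first few minutes. MG132 is cell-permeable and may act quickly, but nothing here establishes that it acts that quickly in these cells, and partial inhibition could leave enough capacity for a normal exit.

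Does the batch check close that gap? Metaphase accumulation after three hours shows that the compound works eventually. It would look much the same whether inhibition took two minutes or thirty. Matching timings would therefore be expected both if proteolysis were dispensable and if the drug took effect too late. More cells would not separate those readings, and as a standard procedure the assay could produce the same false negative repeatedly.

The sentence would not be justified as the plan stands. The data would support only the statement that adding 20 µM MG132 at anaphase onset did not detectably delay envelope reformation. Before adopting the procedure, I would measure the onset of inhibition under identical dosing conditions, using a fluorescent substrate degraded during anaphase, such as tagged cyclin B3. If its decline stops within a minute or two, well before it would normally be cleared, the claim becomes defensible for the period after that measured lag. If degradation continues through much of anaphase, this protocol cannot test the requirement.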